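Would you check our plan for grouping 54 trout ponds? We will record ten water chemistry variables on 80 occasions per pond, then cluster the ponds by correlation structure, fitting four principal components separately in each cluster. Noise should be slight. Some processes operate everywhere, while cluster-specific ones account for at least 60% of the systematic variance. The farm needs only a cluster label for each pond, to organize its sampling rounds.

Your plan suits that purpose. Separate fits cause trouble when their loadings are compared to decide what clusters share. Under moderate noise, an exactly shared component falls short of .95 congruence roughly every other time, even after rotation to maximize it. That question calls for a joint fit, freeing components until explained variance plateaus. In simulated data this usually gives the right count if the total is known, and about half the time otherwise, although lookalikes can be counted as shared.

You, however, are delivering labels alone. When noise is low and specific components carry half or more of the structural variance, a joint model sorts groups no better.

Standardize each variable within each pond. From a random partition, fit four components per cluster, reassign every pond to the cluster giving the smallest squared residual, and iterate until nothing moves. Repeat from multiple partitions, retain the best fit, and select the number of clusters with a scree test. Go ahead with separate fits and send the farm those labels.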